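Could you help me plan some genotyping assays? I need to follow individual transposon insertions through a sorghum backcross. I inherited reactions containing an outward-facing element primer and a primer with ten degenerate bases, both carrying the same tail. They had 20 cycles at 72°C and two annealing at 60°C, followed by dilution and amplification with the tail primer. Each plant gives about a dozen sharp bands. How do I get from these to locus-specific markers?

Most people would first add nested PCR, reasoning that sorghum offers the degenerate primer far more sites than there are insertions. That probably wastes a round, because counting sites ignores how seldom each is primed. A junction, already enriched by 20 linear cycles, needs one inefficient degenerate priming event. Background needs two, and you allowed only two permissive cycles. Expect your sharp bands to be junctions.

1. Repeat round one with each primer alone and with both, then reamplify all three. Only the pair should give bands, although faint control smears are normal.
2. If the degenerate primer alone gives bands, drop to one cycle at 60°C. Nest only if background persists.
3. Clone the bands before sequencing, since both ends carry the same tail.
4. Keep clones in which element sequence continues past your primer into the flank. This check matters because the method's support comes from one maize transposon family.
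5. Design a primer in unique flanking sequence, pair it with an element primer, and test each marker on both parents.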